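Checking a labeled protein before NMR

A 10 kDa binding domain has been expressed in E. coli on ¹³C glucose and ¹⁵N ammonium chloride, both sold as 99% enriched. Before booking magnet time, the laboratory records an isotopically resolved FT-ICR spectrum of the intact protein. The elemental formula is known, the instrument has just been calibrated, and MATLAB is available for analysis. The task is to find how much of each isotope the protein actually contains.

Calculate the theoretical peaks with a direct centroid calculator such as emass, and validate them before fitting. Merely editing the abundances in MATLAB's isotopicdist can, near full enrichment, misplace protein peaks by upwards of 15 ppm and peptide peaks by upwards of 5 ppm. The simulation is then less accurate than the measurement. Evidence for these sizes is limited, so test your own software and apply no fixed correction.

To test it, take the unlabeled monoisotopic mass and add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. A simulation at 100% must return this value well within 1 ppm.

Next, search a grid of both enrichments, refining to steps of 0.1 percentage point. Scale both patterns to a maximum of 100, match peaks within 1 ppm, and assign zero observed intensity to unmatched simulated peaks. Minimize RMSE = √mean[(simulated − observed)²], looking for a compact well below about 10, away from the grid edge. Never loosen the tolerance to accommodate a simulator, because at 2–5 ppm many wrong enrichment pairs fit well.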